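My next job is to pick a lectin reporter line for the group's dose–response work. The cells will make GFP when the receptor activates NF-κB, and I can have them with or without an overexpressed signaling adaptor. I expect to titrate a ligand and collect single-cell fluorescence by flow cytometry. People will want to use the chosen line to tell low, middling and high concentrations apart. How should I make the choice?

My first instinct is to take the biggest signal or the lowest EC50. But those describe the average response, and telling concentrations apart depends on how much the distributions overlap. The two can disagree badly. In U937 cells reporting through dectin-2, extra FcRγ raises peak brightness and gives roughly 50-fold greater sensitivity to invertase, while lifting the baseline, adding noise and cutting dose information almost in half. Sensitizing isn't always costly, since DC-SIGN sensitizes the same reporters without that loss. For our pair, then, I need to measure the information itself, as channel capacity.

The essential thing is to carry both lines through the same experiment.

1. I'll choose nine or ten doses, including zero, over a range wide enough for both lines.

2. I'll acquire around 100,000 cells from each line across that series and export the individual values, since medians discard the spread I need.

3. I'll bin GFP and work out how each dose's cells are distributed over the bins.

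4. I'll assign probabilities to the doses and calculate mutual information as H(dose) + H(GFP) − H(dose, GFP). Each entropy H is −Σp log₂p over the relevant distribution.

5. Holding the measured responses fixed, I'll search for the dose probabilities that maximize this quantity. The maximum is the capacity.

6. To remove sampling bias, I'll redo the estimate at several resampled sizes N, fit it against 1/N and keep the intercept.

7. I'll feed the script randomized dose labels too. It should report close to zero bits, and otherwise I'll fix the binning or correction.

Brightness and EC50 can go in the line's description to help people plan their dilutions. The line I hand to the group will be the one with the larger intercept.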